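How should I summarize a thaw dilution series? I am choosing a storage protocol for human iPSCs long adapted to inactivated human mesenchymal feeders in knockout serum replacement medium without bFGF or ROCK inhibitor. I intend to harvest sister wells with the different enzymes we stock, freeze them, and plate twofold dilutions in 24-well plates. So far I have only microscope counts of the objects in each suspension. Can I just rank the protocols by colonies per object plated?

That ranking could make you discard the protocol that gives the most colonies per vial. A collagenase clump contains many cells, so it can easily beat a lone cell per object. Yet on human mesenchymal feeders without added bFGF, a well frozen as Accutase single cells tends to return more colonies overall.

Make the source well your denominator. Freeze one well per vial with the same DMSO procedure, comparing clumps against cells fully dispersed in Accutase and strained. Express each dilution as a fraction of that well and plate it in triplicate on fresh mesenchymal feeders. Around day 12, score alkaline phosphatase-positive colonies that look undifferentiated, using dilutions where they remain separate.

Yield equals the mean count divided by the fraction plated. For a 1/48 share, multiply by 48.

Resist supplementing the sparse wells with bFGF. Here it depresses recovery, increasingly so at higher doses.

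The size of the advantage is poorly established, and your design cannot separate enzyme from aggregate size. Check karyotype and pluripotency markers before adopting single cells, and retest if you change culture systems.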